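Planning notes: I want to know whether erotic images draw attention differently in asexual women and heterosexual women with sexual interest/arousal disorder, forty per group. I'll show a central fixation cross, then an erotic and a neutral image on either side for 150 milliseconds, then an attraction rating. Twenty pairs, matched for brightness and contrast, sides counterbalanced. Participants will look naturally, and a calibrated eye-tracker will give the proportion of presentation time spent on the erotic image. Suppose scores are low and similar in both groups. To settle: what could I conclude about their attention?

Your measure depends on the eyes reaching a picture while it is still there, so the step to examine is the 150 millisecond exposure. Besides keeping viewing brief, it largely prevents looking. A saccade to a peripheral picture typically takes roughly 200 milliseconds to begin, often longer when two pictures compete, and another 30 to 50 to land. Your pictures will usually have disappeared before the eyes leave the centre.

The fixation cross also does more than standardise the starting point, because it holds gaze there. Removing it early can encourage express saccades at around 100 to 120 milliseconds, but even these would leave almost no time on the picture. Matching brightness and contrast is sensible, and calibration will give you accurate positions, but the tracker will mostly be recording central fixation. For dwell time to be informative, participants would have to arrive early on a good share of trials, which is implausible here.

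Meanwhile, attention can shift without an eye movement, and 150 milliseconds is enough to extract the gist of an erotic scene. One group could be strongly drawn to it and the other indifferent, with both scoring near zero. The attraction ratings might still differ, but they would reflect evaluation and could not tell you where attention went.

You could therefore conclude essentially nothing about their attention from low, similar scores, since the timing would produce that floor in almost anyone. To measure gaze, show each pair for several seconds, using first-fixation direction and latency for initial orienting and the erotic share of picture dwell time for sustained attention. If brief exposure is essential, use a covert measure such as the N2pc in EEG, with many more trials. In either case, pilot with women without sexual difficulties to confirm that the task detects an erotic bias.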